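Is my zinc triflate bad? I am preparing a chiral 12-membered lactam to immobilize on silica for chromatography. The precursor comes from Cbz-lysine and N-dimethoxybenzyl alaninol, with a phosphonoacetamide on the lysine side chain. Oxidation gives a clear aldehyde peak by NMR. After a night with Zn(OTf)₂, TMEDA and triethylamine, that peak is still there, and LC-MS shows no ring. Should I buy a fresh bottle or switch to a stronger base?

Suspect the precursor first. Your 2,4-dimethoxybenzyl (Dmb) group is on the nitrogen attached to the aldehyde's α-carbon, a position where it can shut this reaction down. The likely reason is that it shields the carbonyl. Fresh zinc would not relieve that, and stronger base risks epimerizing the aldehyde.

The same group promotes closure when it sits on the ε-nitrogen of lysine, so rebuild with it there. Reductively aminate Nα-Cbz-lysine using 2,4-dimethoxybenzaldehyde (1.3 equivalents), NaBH₃CN and acetic acid in methanol, overnight at 40 °C. Phosphonoacetylate the resulting secondary amine, and couple plain alaninol so that the central amide keeps its NH. After oxidation, repeat your zinc conditions with a two-hour addition and a final concentration near 5 mM.

Look for loss of the aldehyde, vinyl protons coupled at about 15 Hz, and the mass of the monomer. The steric account is an inference from little direct evidence, so use the same zinc bottle to see whether relocation alone cures the problem. Finally, 9:1 TFA/thioanisole (50 °C, four hours) cleaves Dmb and Cbz before immobilization.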